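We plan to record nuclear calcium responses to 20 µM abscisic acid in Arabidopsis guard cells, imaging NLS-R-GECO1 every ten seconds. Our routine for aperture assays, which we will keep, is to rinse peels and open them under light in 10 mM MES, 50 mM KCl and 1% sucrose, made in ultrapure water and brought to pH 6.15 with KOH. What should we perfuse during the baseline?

Since everything will be expressed relative to cells sitting in a bath, ask whether the bath can evoke the same signal as your stimulus. A baseline that is already responding makes the real response look smaller.

That requires an active ingredient. In the common opening recipe it is 20 µM CaCl₂, which drives nuclear fluctuations even with 50 mM KCl present, raising the baseline and shrinking normalised peaks. People who open stomata in that recipe should leave the calcium out for recording.

Yours contains no added calcium, so it is already the solution they would switch to. Keep perfusing your opening buffer, but confirm that wild-type nuclei still respond to the hormone, since a long spell without calcium could weaken responses. Average 30 frames over five minutes for F₀, add the hormone in the same buffer, record for 45 minutes, and calculate (F − F₀)/F₀.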